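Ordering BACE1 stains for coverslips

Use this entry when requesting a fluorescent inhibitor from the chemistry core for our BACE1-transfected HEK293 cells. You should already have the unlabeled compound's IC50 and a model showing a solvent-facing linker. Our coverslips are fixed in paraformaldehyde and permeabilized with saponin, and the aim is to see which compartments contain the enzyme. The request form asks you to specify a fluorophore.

1. Request Alexa488 first, even if far red has less background. The dye forms part of the ligand despite the exposed linker, and an Alexa647 version can be around a hundred times less potent.
2. Assay the product beside the unlabeled compound, with probe-only wells to reveal optical interference. The evidence favoring Alexa488 is slim, so your compound needs its own check.
3. Test fixed coverslips at 100 to 300 nM for 15 minutes at room temperature, because a probe that stains live cells can fail after fixation.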